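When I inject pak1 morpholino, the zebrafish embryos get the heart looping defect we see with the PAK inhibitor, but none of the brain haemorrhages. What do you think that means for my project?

My best bet is that the inhibitor causes the haemorrhages through a different PAK, most likely Pak2a. PAK inhibitors generally hit several family members, and the zebrafish pak2a mutant, redhead, has brain haemorrhages, with pak2b also contributing to vessel integrity. That could be good news for your project, since you may have separated a Pak1 role in the heart from a Pak2 role in the vessels.

The next possibility is incomplete knockdown, with the heart being more sensitive than the vessels. Check a splice blocker by RT-PCR, or a translation blocker by western if you have a working antibody. Maternal protein survives either, and splice blockers also spare maternal mRNA. Poor circulation can mask bleeding too, so check that the morphants have good blood flow in the head. Finally, the bleeding could be an off-target drug effect, which a structurally unrelated PAK inhibitor would help test.

I'd next compare control, pak1 knockdown, pak2a knockdown, the double knockdown and inhibitor in the same clutches, aiming for at least 30 embryos per group in each of three clutches. Confirm that each knockdown spares the other paralogues. Score looping blind at about 48 hpf, then stain with o-dianisidine at 48 to 72 hpf to catch small bleeds. Bleeding after pak2a loss alone would support the paralogue explanation, and rescuing drug-treated embryos with an inhibitor-resistant Pak2a would test it directly. If none of the knockdowns bleed, combine pak2a with pak2b before looking outside the family, since one may cover for the other. Also give some pak1 morphants the inhibitor, because if they then bleed, poor flow is unlikely to be hiding the phenotype.

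Before building on the heart result, bear in mind that abnormal looping is a common consequence of morpholino toxicity and developmental delay. The match with the drug is encouraging, but use the lowest effective dose, stage-match the embryos and try rescuing with morpholino-resistant pak1 mRNA. F0 crispants made with three or four guides offer a quick independent check, with a stable mutant as the stronger follow-up. If those agree, you have a good basis for focusing on Pak1 in heart development.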